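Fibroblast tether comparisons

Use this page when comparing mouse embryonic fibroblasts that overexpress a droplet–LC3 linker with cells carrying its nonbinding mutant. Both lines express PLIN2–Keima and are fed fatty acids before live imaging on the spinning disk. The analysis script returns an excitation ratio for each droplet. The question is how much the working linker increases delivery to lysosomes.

1. Locate droplets independently of pH in both lines, using lipid stain and complete LAMP1 enclosure in z-stacks. Lipid-laden lysosomes may acidify poorly, shrinking the apparent increase even when Keima passes an acid clamp test.
2. Check sensitivity yourself, since evidence remains thin. Record each line's Keima-positive proportions for enclosed (s), free (b) and total droplets (p).
3. Compare (p − b)/(s − b) between lines to allow for unequal detection. When s is near b, compare enclosure instead.
4. Assay surface LAMP1 and medium triglyceride, because exocytosed cargo goes uncounted.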